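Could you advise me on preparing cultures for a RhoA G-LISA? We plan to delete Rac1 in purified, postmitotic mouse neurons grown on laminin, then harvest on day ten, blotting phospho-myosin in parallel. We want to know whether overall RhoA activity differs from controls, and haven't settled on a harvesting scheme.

A bulk measurement makes me ask whether it lumps together groups that respond differently. In mouse cortex, for instance, combined light and whisker stimulation yields less than the expected sum only in some neurons, for reasons unknown, and averaging obscures that. After Rac1 loss, the groups to consider are cell cycle phases: dividing kidney cells can have high RhoA activity in G2 that shows only after synchronization.

That masking requires a culture spread across the cycle. Your neurons have left it, so there is no G2 minority to dilute. Simply harvest both genotypes at the same age and density, lyse rapidly on ice, equalize protein and compare at least three independent preparations.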